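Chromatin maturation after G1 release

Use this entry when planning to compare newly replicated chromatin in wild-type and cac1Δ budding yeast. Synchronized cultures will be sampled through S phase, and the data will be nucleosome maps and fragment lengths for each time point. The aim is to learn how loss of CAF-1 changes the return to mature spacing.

These maps come from labelling DNA as it is copied, digesting chromatin with MNase and isolating the replicated fragments. They therefore include any effect of the label itself.

1. Release both strains with and without the planned EdU dose. Qualitative evidence suggests that labelling tolerated by wild type may activate the checkpoint and severely disturb S phase in cac1Δ, mimicking faulty assembly.
2. Measure DNA content by flow cytometry to reveal delays. Where possible, blot for phosphorylated Rad53 to detect checkpoint activation.
3. Troubleshoot the strain or synchronization if the mutant lags equally without EdU, because unlabelled cac1Δ normally keeps roughly wild-type timing.
4. If EdU affects either strain, cut the exposure and repeat the test, since a smaller dose may still disturb it.
5. Use EdU if both strains pass, because isotopes give about a third of its enrichment and miss the youngest chromatin. Otherwise, grow both in heavy isotope medium, release into light medium and separate replicated from unreplicated DNA in CsCl.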